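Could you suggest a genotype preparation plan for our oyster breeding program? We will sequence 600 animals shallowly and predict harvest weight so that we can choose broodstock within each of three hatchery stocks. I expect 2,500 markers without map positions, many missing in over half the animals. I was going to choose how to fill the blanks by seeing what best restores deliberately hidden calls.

Choose by harvest weight prediction instead. In wheat, barley and maize with unordered markers, multivariate imputation beats mean filling most under heavy missingness, just where hidden calls come back worst. Oysters and selection within stocks are outside that evidence, so take it as a reason to run this comparison.

Keep markers with up to about 70% missing and make a mean-filled matrix. On a copy, work from the least to the most incomplete marker, fitting a 100-tree random forest regression to its observed calls from the other markers. Fill its gaps with the trees' unrounded average, and keep the weights out of this stage. After each pass, calculate sum((new − old)²)/sum(new²). At the first rise, take the previous matrix, and otherwise finish at ten passes. Allow hours to days.

Run ridge regression on both matrices with identical, repeated cross-validation folds. Score accuracy within each stock, since a pooled gain might only reflect telling the stocks apart. Adopt the forest if its gain within stocks exceeds the variation between repeats, whatever its hidden-call score.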